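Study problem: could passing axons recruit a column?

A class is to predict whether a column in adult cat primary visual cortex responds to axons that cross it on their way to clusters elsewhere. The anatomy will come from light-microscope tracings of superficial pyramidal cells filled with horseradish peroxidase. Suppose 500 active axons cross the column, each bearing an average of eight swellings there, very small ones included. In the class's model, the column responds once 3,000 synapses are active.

**1. Why is 500 × 8 = 4,000 a poor basis for predicting a response?**

It treats swellings on linking segments as though they were cluster boutons. In these cells almost all cluster boutons are synaptic, but about half the linking swellings are bulges containing mitochondria and no vesicles. Light microscopy counts both kinds.

**2. What should go into the model?**

Keep the compartments apart, allowing about one synapse per cluster bouton and 0.4 to 1 per linking swelling. This column receives only linking segments, so its input is 1,600 to 4,000 synapses. The prediction switches at a weight of 0.75, and the tracings alone cannot decide it.

**3. How is the prediction settled?**

Re-section samples from each compartment at 60 nm for serial electron microscopy. Score mapped swellings for vesicles and a postsynaptic density, keeping results separate by size, cell and myelination. Expect a linking fraction near one half, giving about 2,000 synapses. With that result, predict that the passing axons alone leave the column below threshold.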